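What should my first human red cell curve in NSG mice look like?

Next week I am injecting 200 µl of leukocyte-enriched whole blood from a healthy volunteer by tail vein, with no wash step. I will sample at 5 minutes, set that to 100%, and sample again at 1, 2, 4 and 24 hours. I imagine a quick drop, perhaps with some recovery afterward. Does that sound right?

Your blood is unwashed and leukocyte-enriched, which puts that 5-minute sample in a trough. The drop will already have happened. Expect a climb above 100% over 2–4 hours, apparently from sequestered cells returning, then very few cells at 24 hours. Evidence is too sparse to predict the height, so pilot it with closely spaced bleeds from 1 minute. To measure actual recovery, add about 20 µl of washed fluorescent mouse red cells and divide each sample's human-to-tracer ratio by the ratio you injected.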